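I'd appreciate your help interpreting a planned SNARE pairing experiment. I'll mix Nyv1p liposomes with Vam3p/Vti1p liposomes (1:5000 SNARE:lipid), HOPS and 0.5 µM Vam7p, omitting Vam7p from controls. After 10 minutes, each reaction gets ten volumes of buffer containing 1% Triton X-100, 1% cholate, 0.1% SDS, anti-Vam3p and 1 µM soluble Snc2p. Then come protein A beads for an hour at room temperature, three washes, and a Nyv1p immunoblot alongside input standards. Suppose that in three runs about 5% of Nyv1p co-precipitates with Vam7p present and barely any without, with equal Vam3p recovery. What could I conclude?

My first question is whether Nyv1p could join Vam3p after the membranes dissolve. Omitting Vam7p doesn't settle that, because assembly in detergent would need Vam7p too. However, the elevenfold dilution lowers Vam7p to about 45 nM and, assuming roughly 1 mM lipid initially, each membrane SNARE to 20 nM or less. The proteins also lose the concentrating effect of tethered membranes. Meanwhile, Snc2p competes for the same R-SNARE position at roughly fiftyfold excess or more. If it competes comparably, Nyv1p would win only about 2% of the sites even if every Q-SNARE complex assembled in the lysate, and assembly in this detergent mixture should be far from complete. I therefore doubt this explains 5%. Adding Vam7p only after the detergent would measure any small contribution.

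I also wonder whether the complexes still bridge two membranes at lysis. Nyv1p and Vam3p start on separate liposomes, so their first pairing must be in trans, but any fusion would convert those complexes to cis and allow further pairing in the merged membrane. That matters only if you want to claim that all of them are unfused intermediates.

With equal Vam3p recovery and little background, I would conclude that Nyv1p pairs with Vam3p in a Vam7p-dependent way on the liposomes before lysis, as expected for trans-SNARE assembly. About 5% of total Nyv1p is recovered in these complexes, which is a lower bound if Vam3p capture is incomplete. Whether the liposomes went on to fuse needs a parallel fusion assay.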